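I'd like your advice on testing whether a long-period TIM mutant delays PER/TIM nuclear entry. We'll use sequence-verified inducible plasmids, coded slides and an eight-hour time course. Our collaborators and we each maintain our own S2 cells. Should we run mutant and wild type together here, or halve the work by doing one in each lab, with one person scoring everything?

Observer bias would be most people's worry, but one scorer reading coded slides takes care of that.

What catches my eye is that two separately maintained stocks are being treated as interchangeable. A shared name doesn't guarantee shared machinery, and any difference gets assigned to the experimental variable. One standard group B Streptococcus strain lacks a DNA-methylating system found in most close relatives, and consequently expresses one of their genes unusually weakly.

If your mutant went into the poorer importer, you could discover a delay that it doesn't cause. The reverse allocation could hide a real one.

Run both in one subline, and test that subline first. Importin α1 appears to vary among S2 cultures, and a shortage could make both proteins enter slowly and incompletely. Compare wild-type PER and TIM plus full-length importin α1 against an empty-vector control. If entry improves, assay both genotypes with and without a fixed amount, scoring at least 100 cells per condition. Since importin doesn't seem to limit period in flies, confirm any mutant delay in pacemaker neurons.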